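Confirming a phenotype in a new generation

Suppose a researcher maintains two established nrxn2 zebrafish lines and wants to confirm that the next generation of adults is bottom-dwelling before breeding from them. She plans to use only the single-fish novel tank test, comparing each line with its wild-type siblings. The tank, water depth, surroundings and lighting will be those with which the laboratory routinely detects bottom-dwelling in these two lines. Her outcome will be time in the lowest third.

The surroundings of a tank deserve thought whenever depth is compared between genotypes. In adult shoals, enclosure weakens or hides nrxn2 bottom-dwelling and brings out nrxn1 surface-dwelling, without evidently affecting wild types. A new line or a new enclosure therefore calls for both exposed and enclosed recordings. The novel tank test also misses surface-dwelling in some nrxn1 lines, so it cannot establish that an unfamiliar mutant swims at normal depths.

Here, however, the researcher is looking for a known phenotype in the same lines, using an arrangement that already detects it. The surroundings and lighting are unchanged. A second setting would cost fish and time without improving her answer, and the ordinary procedure is sufficient.

1. Choose the number of fish in advance, using the size and variability of the difference in the laboratory's records. Match mutants and siblings for age and balance the sexes.
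2. Set up the tank in its customary position, with the usual water depth, temperature and lighting.
3. Code the fish so that the scorer does not know their genotypes, and intersperse mutants and wild types through the session.
4. Transfer one fish gently and film from the side, keeping to the established start time and duration. Replace the water between fish according to the existing protocol.
5. Divide the water column into thirds. For each fish, divide time in the lowest third by total tracked time.
6. With individual fish as replicates, estimate the difference between each line and its siblings, together with a confidence interval. Describe the recording conditions in the report.

A clear excess of bottom time in the mutants confirms that the phenotype is present in this generation. She should run the novel tank test alone, as planned, and breed from each line in which it confirms bottom-dwelling.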